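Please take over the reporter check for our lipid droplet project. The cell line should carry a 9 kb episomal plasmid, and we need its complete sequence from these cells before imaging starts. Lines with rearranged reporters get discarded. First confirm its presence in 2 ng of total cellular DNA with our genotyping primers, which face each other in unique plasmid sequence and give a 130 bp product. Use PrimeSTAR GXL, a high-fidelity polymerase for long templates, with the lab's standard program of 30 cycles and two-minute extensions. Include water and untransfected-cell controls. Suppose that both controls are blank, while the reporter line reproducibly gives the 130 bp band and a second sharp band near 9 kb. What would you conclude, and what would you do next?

The 130 bp band says that the primer region is present. The 9 kb band looks like a second primer site one plasmid length away, which would suggest a duplication and condemn the line. Does it require one?

Contaminated reagents and mispriming on host DNA fit poorly with the blank controls. Could I be seeing the input plasmid itself? Two nanograms represents about 300 cells, so even a hundred copies per cell gives less than a picogram. The band must have been amplified. Two minutes sounds short for 9 kb, but I know GXL can extend much faster than conventional protocols assume.

A head-to-tail multimer or integrated tandem array could give this product. But what happens on a normal circle? Nothing stops the polymerase at the opposite primer's site, since that primer binds the other strand. It can continue around the plasmid, making a strand about 9 kb long. The other primer does the same in reverse. These strands can anneal and fill in their ends, producing one whole plasmid plus a second copy of the 130 bp interval. That molecule has primer sites at both ends and can be copied further, although the short product competes strongly.

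So an intact episome can plausibly give both bands, and a size matching the plasmid is just what that route predicts. I am fairly confident that this is a product spanning one full plasmid unit, but the gel cannot distinguish a circle from tandem copies. It gives me no grounds for discarding the line.

It also offers what the project needs. If I am right, the band contains the entire reporter from these cells, including the native sequence under each primer, which appears internally in the repeated interval.

I will keep the line, gel-purify the large band from several pooled reactions to dilute individual polymerase errors, and send it for long-read sequencing. I expect the reference sequence with 130 bp repeated at the ends, and will treat that repeat as a product of the PCR. If the sequence between them matches the map, imaging can start.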